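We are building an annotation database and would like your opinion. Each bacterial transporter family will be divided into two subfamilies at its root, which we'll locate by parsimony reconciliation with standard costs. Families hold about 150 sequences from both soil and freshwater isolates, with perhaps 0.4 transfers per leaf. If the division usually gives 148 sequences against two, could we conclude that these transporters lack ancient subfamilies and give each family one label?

Your classification hangs on one decision by an optimiser that can explain away conflict almost anywhere. When every option needs a great deal of explaining away, the true one probably stops standing out.

For gene trees, the explaining is done by transfers, and the observed consequence of having many is a root close to a tip. Cutting there shaves off a sequence or two even if the family has a deep division. You could merge distinct groups and spread one functional label across both, so that result would not support your conclusion.

Make the cut at the minimal ancestor deviation root instead. It is calculated from branch lengths and holds up well against transfer and topological mistakes, though less well against very unequal rates. Compare the sizes of the two halves again before deciding on labels. Increasing the transfer cost is worthwhile for reconciliation rooting, so adopt 1/2/5 for loss, duplication and transfer in place of 1/2/3. At 0.4 transfers per leaf it will barely ease the imbalance, however, so reserve it for any families with about 0.05 or fewer.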